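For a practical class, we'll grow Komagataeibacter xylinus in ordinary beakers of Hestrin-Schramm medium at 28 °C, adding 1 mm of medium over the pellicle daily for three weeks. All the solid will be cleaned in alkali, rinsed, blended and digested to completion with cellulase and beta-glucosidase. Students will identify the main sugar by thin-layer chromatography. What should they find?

You're adding liquid over a floating growth, which can push it under and let another form above. In this culture, even 1 mm a day tends to leave separate sheets. Anyone needing an intact slab should therefore let the first pellicle grow into mesh, with openings near 1 mm, fixed at the original surface.

For that to spoil a result, though, the answer must depend on how the cellulose holds together. Yours goes into a blender, and you ask only which sugar it contains. One slab and eight sheets are the same polymer.

The students should see a main spot running alongside a glucose standard. Grow and feed the cultures in ordinary beakers as planned, and collect whatever layers form.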